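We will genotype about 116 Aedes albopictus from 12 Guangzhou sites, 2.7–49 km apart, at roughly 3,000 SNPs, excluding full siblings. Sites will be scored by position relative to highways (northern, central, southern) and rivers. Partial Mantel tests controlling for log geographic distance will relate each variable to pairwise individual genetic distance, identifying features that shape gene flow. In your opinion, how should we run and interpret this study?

Your 116 mosquitoes give 6,670 pairwise distances, but the landscape is sampled at only 12 places. Mosquitoes from one site share their highway and river scores, along with local drift and any half siblings or cousins left after filtering. Permuting individuals treats them as independent. Moreover, every same-site pair is also a same-zone pair, so ordinary local resemblance can look like a barrier effect. With about ten individuals per site and 3,000 SNPs, even slight site differentiation could produce a convincing P value.

Controlling for log distance does not reliably fix this. Northern, central and southern zones are contiguous blocks, and partial Mantel tests give too many false positives when both variables are spatially autocorrelated. Any curvature or patchiness left by the distance term can be credited to a highway or river. Real barrier effects in this readily transported mosquito are probably small, so the artefact could easily match them. The zones may also coincide with river boundaries or urbanisation, which 12 sites can barely separate.

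I would keep the genotyping but change the inference, because the planned tests could identify barriers where none exist. Use sites as the units, modelling linearised pairwise FST against log distance and crossings in a mixed model with maximum-likelihood population effects. Calibrate the result against barrier-free isolation-by-distance simulations at your actual coordinates, and check whether the real features outperform arbitrary lines dividing the sites similarly. Drop each site in turn to see whether one drives the effect. If sampling is still flexible, add nearby site pairs across each feature and equally spaced pairs on the same side, even at the cost of fewer mosquitoes per site. Consistently greater differentiation across a feature would support a barrier. A significant partial Mantel test alone would not, and a null result would not exclude a modest one.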